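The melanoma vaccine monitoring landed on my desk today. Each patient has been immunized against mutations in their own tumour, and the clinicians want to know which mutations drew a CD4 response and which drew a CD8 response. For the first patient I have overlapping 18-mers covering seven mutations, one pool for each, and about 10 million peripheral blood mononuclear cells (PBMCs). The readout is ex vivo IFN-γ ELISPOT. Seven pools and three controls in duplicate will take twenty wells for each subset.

Twenty wells at 500,000 starting PBMCs each would use my entire stock on one subset, so making two separately depleted preparations would take twice the cells I own. I need both sides of one separation.

The direction matters. CD8 cells left on beads, with no presenting cells added, respond about as well as CD4-depleted PBMCs. CD4 cells on beads may drop to about a third, perhaps for lack of accessory cells. I will therefore capture the CD8 cells.

After counting, I will suspend the PBMCs at 6 million/ml in PBS with 2% serum, add five to ten washed anti-CD8 Dynabeads per expected CD8 cell, and rock them at 4°C for 20 minutes. Whatever stays free on the magnet goes through a second magnet pass and is pelleted as my CD4 fraction. The captured cells get two washes and keep their beads. Each fraction goes into N/(5 million) ml of medium, where N is the starting count. That is 2 ml, or twenty wells of 100 µl.

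I also need two peptide dilutions. The final concentration of each peptide will be 3.3 µg/ml on the CD8 side and 0.33 µg/ml on the CD4 side. Using the low dose throughout could hide CD8 responses, and using the high one could cut CD4 counts roughly threefold. I will incubate for 24 hours and express the counts per 500,000 starting PBMCs.

Support for all this is slim, especially for the CD4 losses, so a pilot on known responders comes first. I will titrate both fractions with matched DMSO, look for better than 95% CD8 depletion by flow, and run bound CD8 cells beside CD4-depleted PBMCs from equal inputs. I want weak responders included, since tumour responses may be faint and sensitivity there is unsettled. Common viral CD8 epitopes will check bound-cell function in anyone who recognizes them.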